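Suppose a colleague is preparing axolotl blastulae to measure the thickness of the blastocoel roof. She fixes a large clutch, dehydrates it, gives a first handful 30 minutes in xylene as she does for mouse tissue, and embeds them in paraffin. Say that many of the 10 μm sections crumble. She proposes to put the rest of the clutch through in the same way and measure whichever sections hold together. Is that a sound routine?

She should test a much longer clearing time before using up the clutch. Repeating the routine risks more broken sections and leaves her measuring wherever the roof happens to survive. Xylene's reputation for making tissue brittle encourages short baths, yet bench experience with yolk-rich early Xenopus embryos is that they cut better after a night in it. That has not been established for axolotl, so a small comparison should decide.

She should take one batch through an hour of absolute ethanol and an hour of absolute isopropanol, then divide it. Several embryos get her usual 30 minutes in xylene, and several get 12–16 hours in pure xylene at room temperature. Both groups then get one hour in paraffin at 65°C and identical embedding and cutting. Someone who does not know the groups counts the intact sections from each embryo.

If overnight clearing wins, she should adopt it. A tie leaves the choice to convenience, and a worse result calls for a shorter bath. If both groups crumble, she should turn to dehydration and wax infiltration.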